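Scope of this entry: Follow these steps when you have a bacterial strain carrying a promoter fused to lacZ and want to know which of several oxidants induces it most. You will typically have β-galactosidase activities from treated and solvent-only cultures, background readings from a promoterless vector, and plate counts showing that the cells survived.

1. Expose extract from untreated, LacZ-expressing cells to each dose or solvent for the full treatment time, including oxidant-only blanks. Oxidants can inactivate the enzyme unequally, which your existing controls cannot show. Withhold reducing agents until the assay, because they quench oxidants.
2. Give an unregulated fusion the same treatments, measuring activity and lacZ mRNA. Less activity per transcript indicates interference inside cells.
3. Keep enzyme data only for doses showing no loss beyond replicate scatter in either test. Otherwise, lower the dose and retest, or compare every agent by mRNA.
4. Collect RNA and extract from the same flasks, using at least three independent cultures, so the readouts are comparable. Measure lacZ, the native transcript and a verified steady reference by quantitative RT-PCR. Include reactions without reverse transcriptase to catch plasmid DNA.
5. Calculate ΔCt = Ct(target) − Ct(reference), then fold induction = 2^(ΔCt control − ΔCt treated), provided amplification is nearly perfect.
6. Report both readouts, letting mRNA settle disagreements. Never correct activity using the extract losses, because cells experience a different exposure.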